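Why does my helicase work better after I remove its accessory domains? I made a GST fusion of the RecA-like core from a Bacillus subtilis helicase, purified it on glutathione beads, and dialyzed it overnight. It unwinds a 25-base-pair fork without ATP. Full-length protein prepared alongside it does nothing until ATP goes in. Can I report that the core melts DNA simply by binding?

That claim could mislabel an ATP-driven motor as a passive binder. Your core may have carried nucleotide through dialysis, even if the full-length protein did not. The precedent is slim, so test your own preparation.

Measure A260/A280 on both against dialysis buffer. Protein alone gives around 0.6, and values approaching 1 suggest bound nucleotide or nucleic acid. Continue dialysis to a plateau near 0.6, then repeat both ATP conditions at your original protein concentration. A newly acquired ATP requirement points to co-purified nucleotide. Consider melting or nuclease contamination if unwinding continues regardless.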